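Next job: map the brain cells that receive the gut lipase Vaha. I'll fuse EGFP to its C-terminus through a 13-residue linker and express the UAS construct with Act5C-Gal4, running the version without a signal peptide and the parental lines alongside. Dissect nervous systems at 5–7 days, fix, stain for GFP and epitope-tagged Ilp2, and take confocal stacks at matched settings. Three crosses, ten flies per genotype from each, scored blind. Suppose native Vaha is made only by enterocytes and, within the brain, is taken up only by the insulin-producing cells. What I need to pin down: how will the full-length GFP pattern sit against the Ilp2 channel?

The pattern depends on where the fusion is made as well as where it is taken up. Native Vaha comes only from enterocytes, but the UAS construct follows its driver, and Act5C-Gal4 is active almost everywhere, including neurons and glia. Many brain cells will therefore make Vaha-GFP themselves, and anti-GFP cannot distinguish that protein from protein received from the gut.

Could secretion clear the producing cells well enough to leave only the recipients visible? That would require their contents to fall to near background. Under continuous Gal4-driven expression, newly made protein is always present in the endoplasmic reticulum, Golgi and secretory vesicles, and fixation and antibody staining will reveal it. Local synthesis is likely to rival or exceed the signal from uptake. The insulin-producing cells may stand out somewhat, but even that would be ambiguous, since they are specialised secretory cells that could store fusion protein of their own making.

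The controls do not resolve this. The parental lines show background and leak. The version without a signal peptide should label the brain broadly, confirming that the driver is active there, but its different location and stability mean that it cannot be subtracted from the full-length signal.

Full-length GFP should therefore be widespread across the brain and ventral nerve cord, while Ilp2 marks the small cluster of roughly 14 cells in the pars intercerebralis and their projections. Those cells will probably be positive in both channels, but most GFP will lie outside them, and the overlap will not demonstrate uptake. Mapping recipients requires an enterocyte driver verified to be silent in the brain, or tagging at the endogenous locus. With gut-restricted expression, full-length GFP should concentrate in the Ilp2-positive cells, while the version without a signal peptide should remain in the gut.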